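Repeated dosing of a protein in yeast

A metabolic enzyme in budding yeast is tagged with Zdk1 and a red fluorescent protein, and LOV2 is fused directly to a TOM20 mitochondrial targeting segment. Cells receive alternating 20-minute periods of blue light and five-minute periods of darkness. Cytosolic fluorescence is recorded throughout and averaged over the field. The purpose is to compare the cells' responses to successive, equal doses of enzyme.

Such traces arise from two processes with different requirements. The rise needs only that illuminated LOV2 let go. The fall needs LOV2 to revert, which takes tens of seconds, and the enzyme to find an accessible anchor. Direct TOM20-LOV2 fusions tend to aggregate and can fail at this last step. Later doses may then begin from an elevated level, while the field average hides which cells have reset.

Test one full-length cycle first, extending darkness to half an hour or more. For every cell, express the bleach-corrected cytosolic decline as a fraction of the preceding rise, and confirm that fluorescence returns to mitochondria. Full return permits keeping the construct and shows how long the interval must be.

Where return is poor, place moxBFP with flanking coiled-coil linkers ahead of LOV2, after the targeting segment. This is no guarantee, so record enough cells to discard about half. Compare doses only in cells that reset each time, and give the number rejected. The allowance is borrowed from a single cargo in human cells and needs checking in yeast.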